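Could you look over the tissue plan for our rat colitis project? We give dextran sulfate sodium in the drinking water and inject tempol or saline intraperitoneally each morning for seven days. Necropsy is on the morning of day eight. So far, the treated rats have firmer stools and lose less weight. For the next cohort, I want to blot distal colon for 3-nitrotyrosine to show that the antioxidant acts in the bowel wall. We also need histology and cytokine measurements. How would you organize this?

The most important change is to collect the blot samples soon after an injection. Your schedule leaves a full day between a short-acting drug and the measurement. In inflamed mouse skin, tempol lowers 3-nitrotyrosine within 30 minutes, yet the signal is back at diseased levels a day later, even when pathology improves. That evidence is limited and may not transfer to rat colon, so begin with a pilot.

1. Assign tempol and saline rats with colitis to three collection times: 30 minutes after dosing, an intermediate time such as 4 hours, and 24 hours, when the next dose would be due. Include healthy rats.
2. Keep dextran sulfate exposure matched between the groups at each time. Stagger the injections so that every rat is euthanized at its assigned interval.
3. Remove the same segment of distal colon from each rat, flush it quickly with cold saline and snap-freeze it at once.
4. Homogenize in 2% SDS buffer with protease inhibitors and blot about 50 µg of protein per lane. Many proteins are nitrated, so divide the signal of the whole lane by a loading control such as GAPDH.
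5. Confirm that colitis raises the signal in saline rats above the healthy level. Then compare tempol with saline within each collection time.
6. Use an interval that shows suppression for the main experiment. Because a fresh dose could shift cytokines, keep a separate cohort on your original schedule for those measurements and the histology.

If the signal falls early and recovers by the next morning, report transient suppression and state the intervals. An unchanged blot from your current day-eight necropsy could not distinguish a drug that never acted in the colon from one whose effect on nitration had worn off.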